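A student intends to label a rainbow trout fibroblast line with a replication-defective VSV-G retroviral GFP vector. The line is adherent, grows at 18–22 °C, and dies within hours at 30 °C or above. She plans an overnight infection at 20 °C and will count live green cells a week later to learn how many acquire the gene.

**1. When does infecting at the growth temperature waste attainable yield?**

It does so when cells transduce better in warmth and survive it. Loggerhead skin fibroblasts, grown at 26 °C, are therefore infected at 37 °C for 12–20 hours.

**2. Is the student missing such an opportunity?**

No. Her line dies at 30 °C and above, so cell loss would cancel any improvement in delivery.

**3. How should she proceed?**

She should infect at 20 °C as planned, at biosafety level 2 with a vector-free control, then change the medium and count after a week.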